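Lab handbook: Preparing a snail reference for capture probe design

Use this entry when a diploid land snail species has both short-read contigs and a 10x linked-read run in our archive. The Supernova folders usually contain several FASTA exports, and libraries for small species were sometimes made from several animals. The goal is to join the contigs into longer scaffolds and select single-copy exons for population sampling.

1. Choose a library from one snail, export it as pseudohap2, and take just one file as the guide. This choice matters most. Megabubbles exports include both alleles of phased regions and can pass them into clean contigs during scaffolding. Many or most single-copy targets could then look duplicated and be discarded.

2. If only a pool exists, sequence one animal. Re-exporting pooled data has not been shown to solve the problem.

3. Screen the guide for duplicated BUSCOs, stretches at half the normal depth, and length above a single-snail k-mer estimate, ignoring scaffolds under 250 bp. Even a pseudo-haplotype can hold spare alleles.

4. Where these signs point to haplotigs, run Purge Haplotigs and screen again. Keep duplicates supported by depth, because they may be real paralogs that probes should avoid.

5. Scaffold, then compare BUSCO duplication and length with both inputs before selecting exons. Evidence on the amount of carryover is narrow, and a scaffolder that neither imports nor repeats sequence should add no copies, so measure what yours does.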